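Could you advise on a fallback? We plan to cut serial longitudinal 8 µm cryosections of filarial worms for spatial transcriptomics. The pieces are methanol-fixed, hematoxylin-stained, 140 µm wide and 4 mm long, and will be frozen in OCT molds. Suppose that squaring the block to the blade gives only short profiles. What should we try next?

You would be aligning the container and trusting its contents to follow. A slender object can set at its own angle, and over a long distance a slight slope carries it out of any thin slice. In your pieces, 2° raises one end by the whole diameter, so good worms could be used up without one complete section. Capping the block with more OCT leaves that slope intact.

Re-embed the worm on a surface that the blade has already cut. Freeze plain OCT on the chuck, section it flat, lock the head and mark the chuck's rotation. Free the cold piece from its old OCT, lay it down touching along its length, cover with chilled OCT and freeze immediately. Retract the head, reseat at the mark, let the temperature settle and collect from the first tissue. Rehearse on a spare, looking for both ends within a few sections.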